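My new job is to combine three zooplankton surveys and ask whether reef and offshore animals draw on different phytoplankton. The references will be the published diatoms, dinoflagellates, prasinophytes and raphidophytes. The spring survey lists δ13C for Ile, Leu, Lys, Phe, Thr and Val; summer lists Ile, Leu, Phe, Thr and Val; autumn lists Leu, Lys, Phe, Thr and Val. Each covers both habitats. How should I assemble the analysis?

These tables don't contain the same variables, and trimming them to their intersection would impose every table's gaps on all the others. Gaps aren't equally costly, either. One may be harmless while another removes the only thing separating two reference classes.

The intersection here is Leu, Phe, Thr and Val. It would cost all three surveys their isoleucine, and probably leave me reporting little habitat difference, since reef animals tend to look like diatoms and offshore ones like prasinophytes.

That pair of cultures overlaps without Ile, whereas all four groups remain distinguishable without Lys. I'll therefore analyse spring and summer together on Ile, Leu, Phe, Thr and Val, recentring every culture and animal over exactly those five. Autumn gets separate treatment. As the overlap is unquantified, I'll cross-validate the cultures on each panel and compare pairwise errors with the full model. I'll also ask whether Ile can be recovered from autumn's chromatograms. If it can't and the pair merges, autumn will have a pooled diatom and prasinophyte source and stay out of that comparison.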